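When materials work best under different conditions, any one protocol will undersell some of them.

Accessible DNA is mapped by letting an enzyme tag it. The usual 37 °C suits untreated nuclei, but formaldehyde-fixed nuclei give clearer signal at gene starts at 55 °C, possibly because fixation protects them from heat.

Likewise, an antioxidant can fail to protect nerve-like cells from peroxide in the conventional medium yet succeed in another. Nobody knows why. The standard control compound protects in both, so it gives no hint that anything has been missed.

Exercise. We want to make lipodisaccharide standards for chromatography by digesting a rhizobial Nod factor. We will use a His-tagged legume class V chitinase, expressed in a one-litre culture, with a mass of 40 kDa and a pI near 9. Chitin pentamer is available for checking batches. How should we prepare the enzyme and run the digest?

Solution. Copying the customary pH 8 extraction and pH 5 reaction would be like inheriting the temperature or medium. Pentamer, like the control antioxidant, could pass regardless. A basic chitinase can cut oligomers this way while leaving Nod factor intact, so we might discard a useful catalyst. The probable causes are assay pH or instability, and because they have not been separated, we must change several things together.

Use the conditions known to work for one such enzyme. Extract cold at pH 7.5, immediately mix the nickel eluate with an equal volume of glycerol, and neutralise to pH 7.0. Dilute the fresh enzyme to 0.25 µg/mL, which lowers the imidazole without dialysis. Digest 60 µM Nod factor in pH 7.0 phosphate for 12 hours at 37 °C, and confirm the product by mass spectrometry before scaling up.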